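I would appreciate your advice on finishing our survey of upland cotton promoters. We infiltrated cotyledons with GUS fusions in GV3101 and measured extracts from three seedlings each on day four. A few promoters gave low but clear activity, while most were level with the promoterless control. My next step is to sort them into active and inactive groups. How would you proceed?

Sorting now could label working promoters inactive, because GV3101 gives weak transient expression in cotton cotyledons. Rerun the whole set, including the promoterless control, in LBA4404, and classify by background-subtracted activity. Expect something like tenfold more signal, although that figure is tentative and worth checking with one promoter in both strains. The price is more wound-induced transcription, which Silwet L-77 also causes. If stress regulation matters to your question, run the set in EHA105 with 0.01% Tween 20 instead, and accept about a quarter of LBA4404's output.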